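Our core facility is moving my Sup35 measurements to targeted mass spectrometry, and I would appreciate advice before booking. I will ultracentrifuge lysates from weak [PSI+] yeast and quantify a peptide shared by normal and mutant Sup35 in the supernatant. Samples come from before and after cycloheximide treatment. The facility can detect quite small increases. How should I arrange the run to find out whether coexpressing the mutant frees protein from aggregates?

Design the run to detect a smaller decrease. Weak [PSI+] aggregates keep recruiting monomer during the block, so even a perfect instrument may find no increase when the mutant enhances release.

Use expression-matched wild-type and mutant-coexpressing strains with the same variant, and at least five log-phase cultures each. Collect three samples per culture: one at the start, one after about 100 minutes in cycloheximide, and one from a parallel portion given cycloheximide plus 3 mM guanidine hydrochloride. Measure total lysate too.

Confirm on a semi-denaturing agarose gel that the supernatants contain only monomeric Sup35. Polymers shrink during treatment and may escape pelleting, and their peptides would be counted as soluble.

Divide each treated supernatant value by its starting value. Your evidence is a significantly higher ratio in the mutant than in wild type, together with a significant return of the mutant's decline when guanidine inhibits Hsp104. That return argues against failure to incorporate. Check the inhibitor's general effect in wild type, and treat a positive as indirect evidence of release.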